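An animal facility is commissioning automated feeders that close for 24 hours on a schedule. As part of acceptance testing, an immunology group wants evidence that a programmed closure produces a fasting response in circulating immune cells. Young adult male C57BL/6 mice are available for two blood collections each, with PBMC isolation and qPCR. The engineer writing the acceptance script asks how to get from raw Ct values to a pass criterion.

A transcript reports fasting only if it responds in the species and cells being sampled. Fatty acid release suggests using PPARα targets, and that reasoning succeeds in human PBMCs. Yet after 24 hours, mouse PBMCs have less Plin2 and no clear increase in Cpt1a or Slc25a20. A script demanding induction could condemn a working feeder.

1. Start from insulin instead. Without food it falls, and the SREBP-1 lipid synthesis pathway is repressed. The fasted-to-fed expression ratio, R, should therefore be below one for Srebf1, Insig1 and Scd1. Any further gene needs validation in mouse PBMCs, even if it responds in liver.

2. Connect abundance to Ct. With product doubling each cycle, starting template is proportional to 2^(−Ct). Defining ΔCt as target Ct minus mean reference Ct cancels differences in input, leaving relative expression proportional to 2^(−ΔCt).

3. Divide fasted by fed expression. This gives R = 2^(−ΔΔCt), where ΔΔCt is fasted minus fed ΔCt. Repression thus means a positive ΔΔCt.

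4. Protect the denominator. A hungry baseline animal already has reduced expression, pushing R toward one. Draw fed blood two hours after lights-on, and end the closure at the same hour about a week later for the second draw.

5. Allow for low starting values. Fed signals must sit well clear of the detection limit, and mice that begin low tend to fall less. Average ΔΔCt across animals for each gene.

6. Add independent evidence. Pass the test when all three averages are positive, glucose and insulin are down, β-hydroxybutyrate is around 1 mM and weight loss is near 13%. If only the physiology changes, inspect baseline feeding, sensitivity and the cell mixture, which also influences bulk expression.

This argument predicts directions only, and the pattern has not held uniformly across laboratories. Check it in a pilot with manual food removal before setting numerical thresholds, and again for females or another strain, diet or closure length.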